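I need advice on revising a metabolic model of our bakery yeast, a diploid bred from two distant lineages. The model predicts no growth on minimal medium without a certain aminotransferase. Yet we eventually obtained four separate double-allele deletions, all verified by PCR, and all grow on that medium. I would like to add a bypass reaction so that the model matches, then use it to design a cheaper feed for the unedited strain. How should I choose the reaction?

Leave the model alone until you know that the unedited strain has a bypass. Your deletion might be survivable only after loss of heterozygosity (LOH), in which case all four isolates would grow and pass PCR while misrepresenting the yeast you intend to feed.

The deciding evidence is a genome-wide comparison of those isolates with their direct parent, plus one-copy deletions and other edits from the same protocol. Sequence them, select the parent's heterozygous positions, and graph alternate reads divided by total reads. LOH appears as tracts at 0 or 1 where the parent sits near 0.5. Check dosage in 500-base bins as 2 × bin depth / median nuclear depth, but do not take normal dosage as clearance. Suspect selection if only the nulls have tracts and retain one haplotype, and suspect the protocol if controls have them equally often.

With heterozygosity intact and no other suspect changes, start searching for your reaction. With large LOH throughout, mark essentiality as unresolved. Then repress a covering copy in verified heterozygous cells on minimal medium, and sequence whatever grows.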